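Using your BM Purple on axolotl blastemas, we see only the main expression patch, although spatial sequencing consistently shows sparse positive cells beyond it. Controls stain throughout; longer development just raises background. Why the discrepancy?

Most likely, the sparse cells express too little transcript for your chromogenic assay to separate them from background. A dense patch is easy to see, whereas a faint, isolated cell is not, and longer development amplifies signal and background together. Your controls argue against failed substrate or poor penetration, but abundant control transcripts don't test sensitivity.

I'd consider these causes, in this order:

1. The cells are below the detection limit. Use RNAscope or HCR on 10 to 14 µm sections, where weak expression appears as countable dots. Choose a far-red channel to reduce autofluorescence, and include a negative control probe, since blood cells can look positive.
2. The sequencing signal has spread from the main patch. RNA diffusion or misassigned transcripts can create reproducible outliers. Suspect this if they have only one or two counts, become rarer with distance from the patch, or also appear off the tissue. Background correction should then remove most of them.
3. The two methods are sampling different things. Check that your probe covers the isoform being counted, that the reads map uniquely, and that regeneration stage and section plane match.

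The quickest check uses data you already have. Compare counts in the outlying cells with those in the patch and in off-tissue areas, and see whether other abundant patch transcripts show the same halo. If they all do, spillover is likely. If only your gene appears, particularly in one cell type, the cells are probably real. RNAscope or HCR on three or more matched blastemas should then settle it.

If you need to stay with BM Purple, use sections, pool two or three non-overlapping probes, preabsorb the antibody and lengthen the washes. Developing at 4°C with fresh substrate can also keep background down. Even then, an unstained cell wouldn't show that the gene is off.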